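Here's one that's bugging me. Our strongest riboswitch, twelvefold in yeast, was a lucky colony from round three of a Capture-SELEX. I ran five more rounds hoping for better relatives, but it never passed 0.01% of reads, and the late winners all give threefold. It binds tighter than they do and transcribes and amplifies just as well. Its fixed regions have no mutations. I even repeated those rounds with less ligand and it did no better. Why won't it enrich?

My best bet is that it is poorly captured. Capture-SELEX rewards annealing to the oligo and then leaving with ligand, whereas yeast rewards blocking expression. A stable, prefolded aptamer can excel in cells while hiding its intact docking sequence, and less ligand would not help that.

Run it alone beside a late winner, measuring RNA in the flowthrough, washes, ligand eluate and beads by gel or fluorescent dye, with a buffer-only elution as control. Its location separates the causes:

1. If it is in the flowthrough, its own fold outcompetes the oligo. Heat and slowly cool it with the oligo before adding magnesium, or lengthen the pairing.
2. If it leaves in the washes, the duplex is being displaced without ligand. Use shorter, cooler washes or a slightly longer oligo.
3. If it stays on the beads, binding is too slow or does not disrupt the duplex. Elute for longer or shorten the oligo.

If it elutes normally, compare reverse transcription, unless your amplification test included it, because tight folds can stall the enzyme. A hotter reaction with a thermostable enzyme should help.

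For better relatives, I would skip further capture rounds, since the original library probably contained almost none. Make a library of your clone doped at 3 to 5% per position and sort it in yeast, alternating with and without ligand. Vary the length and stability of its closing stem too.

For unrelated switches, screen more of round three. If poor capture is confirmed and the ligand can be coupled without masking its binding groups, also run the starting library through about ten rounds on a ligand column, which needs no docking. Columns do not reward switching and may yield nothing better, but screen several hundred clones or more from the late pools for rare outliers, even if those pools look inactive overall.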